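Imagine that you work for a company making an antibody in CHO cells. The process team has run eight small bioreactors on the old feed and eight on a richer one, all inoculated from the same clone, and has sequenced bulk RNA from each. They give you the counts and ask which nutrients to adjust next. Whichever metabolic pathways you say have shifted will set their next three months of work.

Your advice is only as good as your pathway list, so ask first how alike those reactors are. One clone under tight control may have very low dispersion, meaning little variation beyond counting noise. Now, gene-set enrichment analysis, or GSEA, divides each gene's difference in means by the sum of its two standard deviations. Counting noise is proportionally tiny for abundant genes, so their scores soar. Scramble the reactor labels and those scores vanish. A pathway can then look exceptional because of two plentiful enzymes, and off goes the team to adjust the wrong nutrient.

So have edgeR estimate dispersion, and be especially suspicious at a hundredth or below. Normalize, line the genes up by count, and draw a box of scores for every thousand. Do you see a funnel that keeps opening beyond a few dozen reads? Then give the entire signed ranking to preranked GSEA, choose the unweighted statistic, and permute gene sets.

Remember that metabolic genes often move together, which makes this test optimistic. Before recommending a feed, see whether camera, which allows for correlation, agrees.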